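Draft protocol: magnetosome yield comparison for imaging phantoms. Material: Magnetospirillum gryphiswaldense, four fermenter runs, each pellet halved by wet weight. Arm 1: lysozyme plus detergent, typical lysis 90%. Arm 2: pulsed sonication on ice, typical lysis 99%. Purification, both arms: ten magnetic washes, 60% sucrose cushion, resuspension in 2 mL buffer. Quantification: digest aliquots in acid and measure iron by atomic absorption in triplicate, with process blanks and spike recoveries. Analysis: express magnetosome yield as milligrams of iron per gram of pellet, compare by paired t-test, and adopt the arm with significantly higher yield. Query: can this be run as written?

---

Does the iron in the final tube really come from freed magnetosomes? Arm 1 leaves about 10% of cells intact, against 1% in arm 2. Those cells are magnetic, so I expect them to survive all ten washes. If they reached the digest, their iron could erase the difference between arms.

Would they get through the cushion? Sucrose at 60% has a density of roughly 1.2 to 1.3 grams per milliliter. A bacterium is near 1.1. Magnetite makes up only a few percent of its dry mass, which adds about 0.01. On paper, then, an isolated cell should float. Does a real preparation separate so cleanly? Calculation cannot tell me. It has been found experimentally that unlysed cells can remain after ten magnetic washes and a 60% cushion.

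How much iron would they bring? Magnetite is thought to be only 25 to 45% of cellular iron, again an empirical figure. Lysed cells lose the remainder during washing, but whole cells keep it. Arm 1 has one intact cell for every nine lysed. With equal recovery, its iron would overstate free magnetosomes by about 25 to 45%. Arm 2 would be only 2 to 4% high. That could reverse sonication's real advantage, and neither blanks nor pairing would expose it.

How firm is this? Cells can get through, but their recovery here is unknown, and the magnetite share varies with growth. The evidence that they explain higher enzymatic readings is only suggestive. My figures show a plausible bias and cannot serve as correction factors.

The protocol should not run as written, because the poorer lysis could falsely win. Add a search for whole cells across many low-magnification electron microscopy fields of each final preparation. Where cells remain, disrupt and purify again, recording that as part of the arm's procedure. Compare iron only once both products are free of cells.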